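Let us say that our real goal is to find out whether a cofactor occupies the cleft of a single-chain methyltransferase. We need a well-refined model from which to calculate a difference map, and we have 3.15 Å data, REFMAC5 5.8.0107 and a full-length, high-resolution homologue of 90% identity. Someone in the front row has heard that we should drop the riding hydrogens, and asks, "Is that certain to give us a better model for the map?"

No, but it usually gives you a lower R free. For single chains worse than 3 Å in REFMAC5, riding hydrogens typically cost about half a percentage point, despite adding no parameters. A small minority of structures benefit slightly from them, and we cannot predict which. Whether omission costs anything in geometry is unsettled, and a lower R free will not itself prove that your cofactor is there.

So type MAKE HYDROGEN NO. Leave weighting automatic as well, because hand-tuning usually does a little worse. With the cleft empty, run 40 cycles with ProSMART restraints from the homologue. Then drop those restraints and run 20 jelly-body cycles with RIDG DIST SIGM 0.01. That order wins more often than any simultaneous or single use of the two, though no protocol wins for most structures.

Let LORESTR compare the alternatives, and take the lowest Q-score, which blends R free with MolProbity percentile. Calculate your difference map from that model, and look in the cleft for connected positive density shaped like the cofactor.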